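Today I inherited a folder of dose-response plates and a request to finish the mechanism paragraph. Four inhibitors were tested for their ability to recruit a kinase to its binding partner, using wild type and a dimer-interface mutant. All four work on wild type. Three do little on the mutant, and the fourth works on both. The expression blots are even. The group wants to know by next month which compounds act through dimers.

Ordinarily I would label three compounds dimer-dependent and one independent, but that assumes the mutant binds them all normally. Interface changes can reach the pocket and weaken some inhibitors several-fold while sparing others. My three negatives might just be underdosed.

So I need eight affinities before I write anything: four compounds on two purified domains. I'll use tracer displacement, measure the tracer Kd on each domain, and convert with Ki = IC50 / (1 + [tracer]/tracer Kd). Any IC50 near the protein concentration gets repeated with less protein.

I also need cellular dimerization curves, since compound four might still pair the mutant. I'll tabulate mutant-over-wild-type Ki, dimerization EC50 and recruitment EC50 beside the raw amplitudes, dosing higher wherever affinity falls.

A compound earns a label only if binding holds and dimers vanish. Weaker binding leaves a negative confounded unless I can show saturation of both proteins, and surviving dimers leave a positive uninformative. If no mutant clears both checks, my paragraph will say that we cannot yet tell.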